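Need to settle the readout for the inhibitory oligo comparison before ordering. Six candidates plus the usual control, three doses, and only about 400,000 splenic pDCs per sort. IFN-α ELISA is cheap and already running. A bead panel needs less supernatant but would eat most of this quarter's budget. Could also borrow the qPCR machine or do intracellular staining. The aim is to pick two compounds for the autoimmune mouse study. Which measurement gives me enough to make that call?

Use the IFN-α ELISA, with a small IL-6 check before you commit. IFN-α is the pDC output most relevant to your study and is enough to rank six compounds.

Cells are the tighter constraint. Seven oligos at three doses in duplicate take 42 wells, or 48 with unstimulated, agonist-only and control-oligo-only wells. At 7,500 cells in 100 µL in round-bottom wells, that uses 360,000. Pilot that density first, since IFN-α falls off in sparse cultures. If the signal is weak, use single wells of 15,000. Either way, put every candidate in each of three independent sorts.

If your usual control is the 15-mer paired with IRS661, order a CpG-free scramble of a candidate instead, matching length and backbone. That 15-mer can induce IL-6 in mouse marrow-derived pDCs while barely changing agonist-driven IFN-α, though splenic cells may differ.

Stimulate for about 20 hours with a submaximal dose of CpG-A for TLR9 or an RNA agonist for TLR7, whichever drives your model, and space inhibitor doses widely, such as 0.03, 0.3 and 3 µM. Favor consistent inhibition at low doses relative to agonist alone, which the control oligo should match, and stain the leftover cells for viability so that toxicity doesn't pick your winner.

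Freeze spare supernatant. If candidates tie, an IL-6 ELISA or a small bead run can separate them. Intracellular staining and qPCR need more cells and handling, and suit later mechanistic questions. Before dosing mice, confirm your two finalists against immune complexes if available, and check that neither they nor the control raise IL-6 or IFN-α, alone or with agonist.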